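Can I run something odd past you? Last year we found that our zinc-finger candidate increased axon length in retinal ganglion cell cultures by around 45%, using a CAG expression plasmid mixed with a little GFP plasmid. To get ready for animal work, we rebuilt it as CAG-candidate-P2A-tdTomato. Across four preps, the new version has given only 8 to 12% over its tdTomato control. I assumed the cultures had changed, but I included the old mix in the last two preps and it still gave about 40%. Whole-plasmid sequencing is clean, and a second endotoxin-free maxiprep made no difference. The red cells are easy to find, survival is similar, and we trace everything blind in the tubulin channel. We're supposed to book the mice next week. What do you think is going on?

My best bet is that P2A is compromising your protein. Many proteins tolerate it, but some lose most of their effect, even when a close relative works in the same design. It leaves about 20 extra residues on the upstream protein's C terminus, which may interfere with a nearby zinc finger or interaction motif, or change stability. The tdTomato would still look fine. Your side-by-side comparison and second maxiprep largely clear the cultures and DNA quality.

Next is dose. The longer transcript may make less candidate, and tdTomato is bright enough that you could be tracing weak expressers, whereas a little GFP plasmid tends to mark cells that took up plenty of DNA. Third is incomplete skipping, which leaves a bulky candidate-tdTomato fusion that may be inactive or mislocalized.

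The simplest fix for all three is to return to the untagged candidate with a separate reporter. In culture, use one part reporter to four parts candidate or control plasmid, so that nearly all labeled cells get both. Co-deliver the two in the mice as well, staining a pilot retina to confirm co-expression.

To find the cause, transfect the old and new plasmids separately into HEK293T cells this week and blot for the candidate, ideally with an antibody that binds away from the C terminus. A band about 55 kDa too large means fusion, and a weak band suggests low expression or instability. Plenty of slightly larger protein points toward the tail. Staining your RGCs will show whether it still reaches the nucleus.

The decisive test is to put just the residual P2A tail on the candidate in your original plasmid and compare it with the untagged version, using the same GFP mix. If you need a single vector, start building candidate-IRES-tdTomato, which keeps the protein native at the cost of dimmer red. Reversing the order to tdTomato-P2A-candidate is more compact and leaves only an N-terminal proline, but either design needs testing for axon growth. If this is going into AAV, check the roughly 4.7 kb limit now, since CAG and tdTomato use much of it.

If you rebuild, I'd hold the mice until the replacement matches the old mix in two or three preps. If the date can't move, use the original untagged cassette with a separate, co-delivered reporter, since that's the arrangement you know works.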